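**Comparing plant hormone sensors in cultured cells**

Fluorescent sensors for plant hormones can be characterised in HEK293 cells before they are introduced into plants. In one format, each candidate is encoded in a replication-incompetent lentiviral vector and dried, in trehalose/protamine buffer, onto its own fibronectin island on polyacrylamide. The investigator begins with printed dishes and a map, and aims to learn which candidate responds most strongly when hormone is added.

The array should be seeded without rinsing, either beforehand or after attachment. Although washing seems likely to remove stray material, it can increase contamination between islands and blur differences among candidates. Undisturbed vector remains largely at its printed position. Flowing liquid may dislodge it, or cells carrying it, and deposit them nearby.

Keep dishes on ice and use them on the day of printing, since freezing reduces transduction. Gently add cells in complete medium to about 40% confluence. Let the dish stand for 30 minutes at room temperature, then incubate at 37 °C and 5% CO₂ in the original medium. The repellent background confines growth. Record after two to three days, before easily detached mounds develop. Established arrays tolerate perfusion with hormone.

Contamination is estimated as the proportion of cells that fluoresce on vector-free islands. If it is high, examine liquid handling and overgrowth first. The case against rinsing is qualitative and its mechanism unconfirmed, so any change of cells, buffer or substrate calls for comparing rinsed and unrinsed dishes from one print run.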